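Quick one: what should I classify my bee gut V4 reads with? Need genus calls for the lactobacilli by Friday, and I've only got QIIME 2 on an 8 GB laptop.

Use BEExact, a curated bee-associated 16S database, with QIIME 2's classify-sklearn. It is small enough for 8 GB and includes the 2020 split of Lactobacillus, which older references such as Greengenes 13_8 and the original SILVA 138 lack.

- Remove primers, denoise with DADA2 and classify only the representative sequences.
- Import the BEExact sequences and taxonomy, trim with extract-reads using your primers, and train with fit-classifier-naive-bayes. Training it yourself avoids scikit-learn version clashes.
- Classify at the default confidence of 0.7 with one job, dropping reads-per-batch to 1000 if memory gets tight.

In honey bees, expect mainly Lactobacillus (formerly Firm-5), Bombilactobacillus (Firm-4) and Apilactobacillus (the kunkeei group). V4 generally separates these genera, but I wouldn't rely on its species calls. If everything comes back as Lactobacillus, check that you loaded the right taxonomy.

If training gives trouble, use classify-consensus-vsearch on the same files at about 97% identity. For wild or solitary bees, whose bacteria may be less well covered, cross-check with a pretrained Greengenes2 V4 classifier matching your QIIME 2 version.

Before making figures, BLAST your ten or twenty most abundant lactobacillus variants, plus any abundant unassigned ones, against NCBI's 16S type material. That takes minutes and catches both wrong names and stray pollen chloroplast reads.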